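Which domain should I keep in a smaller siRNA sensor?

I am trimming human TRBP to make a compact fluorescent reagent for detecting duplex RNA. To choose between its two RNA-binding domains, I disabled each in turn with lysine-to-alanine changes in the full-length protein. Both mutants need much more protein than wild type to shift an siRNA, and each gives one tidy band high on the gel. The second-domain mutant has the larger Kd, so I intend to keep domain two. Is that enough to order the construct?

Hold the order until you know what those high bands contain. Disabling one TRBP domain can produce a larger, slower RNA complex even while binding weakens, apparently through multimerization. One tidy band can contain several proteins. Assembly might tighten apparent binding through avidity or weaken it by tying up protein, so your ranking may not survive trimming.

First rerun both mutants beside wild type at low and high concentrations. Then, most importantly, size the complexes by gel filtration at three or more protein concentrations spanning each binding transition. Immunoblot the fractions, and include RNA-only and protein-only runs. A stationary peak suggests a defined complex, while a rising apparent mass suggests multimers. Shape affects elution, so use light scattering if the protein count is unclear.

Only when stoichiometries match can you read RT ln[Kd(mutant)/Kd(wild type)] as a domain's contribution. Otherwise, list the apparent Kd values with their sizes and choose your sensor by titrating each isolated domain, after verifying that it is monomeric. That also tests the piece you actually intend to use.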